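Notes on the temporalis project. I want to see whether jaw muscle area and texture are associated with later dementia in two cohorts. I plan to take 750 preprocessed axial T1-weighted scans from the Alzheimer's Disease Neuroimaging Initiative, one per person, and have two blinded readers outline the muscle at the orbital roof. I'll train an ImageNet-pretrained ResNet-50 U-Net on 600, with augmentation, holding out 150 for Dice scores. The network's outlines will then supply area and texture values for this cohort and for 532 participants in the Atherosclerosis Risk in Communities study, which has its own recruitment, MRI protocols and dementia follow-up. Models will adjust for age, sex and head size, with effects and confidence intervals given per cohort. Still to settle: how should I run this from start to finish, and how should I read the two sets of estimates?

The 150 held-out scans test performance on ADNI images only. ARIC brings different participants and acquisition settings, which may alter muscle–fat contrast and shift the learned boundary. Augmentation and ImageNet pretraining help, but cannot demonstrate transfer. A constant area offset would barely affect an association. Random error that reduced reliability from 0.9 to 0.6, however, would shrink a log hazard ratio per measured unit by roughly a third, and errors concentrated in thin, fatty muscles could bias it either way. The temporalis is narrow enough for a one-pixel shift to matter, so this risk is substantial, although its actual size needs measuring.

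Texture is more vulnerable still. Even with perfect outlines, it depends on voxel size, noise, intensity correction and interpolation. Protocol differences could readily rival biological ones, and Dice scores would not reveal this.

The study therefore needs an ARIC validation step. First, define baseline, exclude prevalent dementia, confirm that preprocessing preserves the muscle, and standardise orientation, slice selection, resolution and intensity. Tune the network within the 600 training scans, leave the 150 untouched, and use out-of-fold outlines for the training participants. Have the same readers outline roughly 75 to 100 ARIC scans spanning sites and participant characteristics. In both cohorts, compare Dice, area bias and feature agreement against agreement between readers. If ARIC performance is worse, fine-tune on separate ARIC scans and retest, or outline all 532 manually. Then fit Cox models using prespecified, reproducible features, adding site and baseline cognition to the planned covariates and accounting for competing death.

Report effects on a common scale and test their difference directly. Agreement supports a reproducible association, though not causation. A weaker ARIC estimate cannot be read as failed replication or a population difference until measurement quality there is shown to be comparable.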